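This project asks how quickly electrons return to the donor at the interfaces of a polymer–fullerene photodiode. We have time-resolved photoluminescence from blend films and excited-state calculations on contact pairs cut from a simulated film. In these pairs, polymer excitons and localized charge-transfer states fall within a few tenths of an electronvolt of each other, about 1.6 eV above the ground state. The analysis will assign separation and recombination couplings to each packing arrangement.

Each computed state arises as a mixture of exciton and charge-transfer configurations, so its charge matrix element with the ground state carries contributions from its neighbours. Two-state fragment charge difference multiplies these by the full gap. It can therefore inflate recombination couplings 30- to 100-fold, even for fairly pure states, while separation couplings move up or down by about threefold at most.

We will treat every contact as follows, regardless of purity.

1. We will construct the donor-minus-acceptor charge matrix for the ground state together with all low-lying excitons, bright ones included, and charge-transfer states.
2. We will diagonalize it, assigning eigenvalues near 0 to a neutral block and those near ±2 to charge-transfer blocks.
3. We will rotate the adiabatic Hamiltonian into that basis and rediagonalize each block, taking the interblock elements as couplings.
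4. We will enlarge the state set until recombination couplings converge.

Evidence varies between groups, and the effect may not appear at every interface. We will therefore report pairwise values alongside ours and check predicted kinetics against the film decays.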